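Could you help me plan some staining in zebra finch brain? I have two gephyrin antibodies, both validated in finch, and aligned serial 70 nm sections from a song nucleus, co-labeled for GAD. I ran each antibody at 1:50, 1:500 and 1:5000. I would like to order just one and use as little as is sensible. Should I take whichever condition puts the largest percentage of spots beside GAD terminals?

Pick the antibody mainly by that percentage, but pick its dilution by synapses detected per cubic micrometer. Diluting a good antibody tends to remove spots at and away from synapses in similar proportions. A hundredfold dilution can therefore leave the percentage intact while losing half to nearly nine tenths of your detections.

Start with at least three consecutive sections. Standardize each channel by its own image mean and SD, then apply the standard normal cumulative distribution to obtain foreground probabilities. Multiply these across 0.2 × 0.2 µm, keeping signal present in two successive sections. Combine gephyrin with GAD in a 0.6 µm adjacency window. Try a cutoff of 0.9, check it by eye, and use the same value everywhere.

Divide the synapse count by gephyrin puncta to rank the antibodies, and by volume to break ties and see how far the winner can be diluted. Stop where density starts falling, unless the percentage improves substantially.

This pattern rests on limited mouse cortex evidence, so graph both quantities for your finch tissue.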